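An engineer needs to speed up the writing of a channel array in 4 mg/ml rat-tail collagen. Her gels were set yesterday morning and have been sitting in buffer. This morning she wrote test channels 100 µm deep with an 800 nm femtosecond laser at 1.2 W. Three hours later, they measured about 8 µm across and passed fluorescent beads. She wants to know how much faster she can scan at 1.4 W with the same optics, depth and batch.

The gels were already a day old at writing, which makes this an ordinary dose calculation. A final lumen depends both on the bubble that opens it and on the collagen holding its shape afterwards. In newly set gel, that second stage fails and the channel closes, so matching doses would not secure a lumen. Her gels have had their wait, and the channels outlasted the gas.

A beam of power P moving at speed v spends a time L/v on a path of length L. It therefore delivers energy PL/v. For an effective beam width w, the exposed area is wL, giving a dose D = P/(wv).

Unchanged optics and depth keep w and the transmission losses the same. Equal doses then require P₁/v₁ = P₂/v₂, so v₂ = v₁ × 1.4/1.2, or about 1.17v₁.

She can go ahead today, scanning about 17% faster. As with any new setting, she should confirm width by confocal reflectance and continuity with beads after the bubbles have cleared.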